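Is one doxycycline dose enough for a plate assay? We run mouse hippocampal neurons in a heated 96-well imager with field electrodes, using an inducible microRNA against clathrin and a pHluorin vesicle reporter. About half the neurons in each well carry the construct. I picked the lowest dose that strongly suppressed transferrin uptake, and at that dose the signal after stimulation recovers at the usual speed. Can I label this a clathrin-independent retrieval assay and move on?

Best answer: Not yet. Choosing the lowest dose that blocks transferrin probably puts you in the range where the two processes part ways. Uptake is already poor with roughly a quarter of the clathrin remaining, but vesicle retrieval generally holds until nearer an eighth, and then fails steeply. Heating the plate should not be expected to bypass that.

Fill a plate with several doses and induction times, closely spaced beyond 70% loss and extending to 90% or more. Fix after imaging and stain for clathrin. For each well, calculate background-subtracted somatic intensity in construct-positive neurons divided by that in negative neighbors. Run transferrin in matched wells.

Scale each trace as (F − baseline)/(peak − baseline) and extract the early decay in percent per second. Graph this and uptake against measured clathrin, since dose does not tell you how much protein is left.

Published results are mixed, so use that graph to verify the threshold in your system. A drop calls for a wild-type rescue. No drop establishes tolerance only down to your lowest measured level.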